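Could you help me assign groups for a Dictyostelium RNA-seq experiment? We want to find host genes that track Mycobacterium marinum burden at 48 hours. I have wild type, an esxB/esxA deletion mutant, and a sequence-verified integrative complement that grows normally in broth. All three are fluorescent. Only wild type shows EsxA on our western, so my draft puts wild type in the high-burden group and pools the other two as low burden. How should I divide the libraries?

Most people would group by the blot, as you have, but that could put heavily infected samples in your low-burden group. Very little EsxA appears to support intracellular growth, so a correct complement can grow like wild type without a visible band.

Divide the libraries equally among three separate groups, and provisionally expect high burden from the complement. The evidence for this is limited, so before sequencing, follow all three strains' fluorescence in three independent infections with matched starting loads. Assign burden from the measured 48-hour values.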